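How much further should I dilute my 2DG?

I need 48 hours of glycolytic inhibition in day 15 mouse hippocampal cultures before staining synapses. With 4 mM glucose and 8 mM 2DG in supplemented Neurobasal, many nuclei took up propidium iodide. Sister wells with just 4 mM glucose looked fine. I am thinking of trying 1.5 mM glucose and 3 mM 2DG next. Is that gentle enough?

Best answer: Go up to 10 mM glucose with 20 mM 2DG. That can leave survival at control levels, whereas 1.5/3 mM will probably kill more cells than your present recipe.

Keeping the sugars in proportion does not keep toxicity constant. Neurons may need some minimum glucose flux, and a supply that meets it unopposed can fall short once 2DG competes. A small supply also runs out earlier. That would explain your healthy sister wells, though the mechanism is unproven.

Plate 10/20, 7/14 and 4/8 mM side by side. For each, include that glucose level alone and a control with mannitol substituted for 2DG. At 48 hours, score the fraction of Hoechst-stained nuclei that are positive for propidium iodide, and repeat with separate dissections. There is too little evidence to quote a universal safe minimum, so use your usual density and volume.

Take a mixture that matches its control and make sure it still does at 72 hours. Finally, show that it inhibits glycolysis, for instance through a drop in NADH/NAD+ about two hours in.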